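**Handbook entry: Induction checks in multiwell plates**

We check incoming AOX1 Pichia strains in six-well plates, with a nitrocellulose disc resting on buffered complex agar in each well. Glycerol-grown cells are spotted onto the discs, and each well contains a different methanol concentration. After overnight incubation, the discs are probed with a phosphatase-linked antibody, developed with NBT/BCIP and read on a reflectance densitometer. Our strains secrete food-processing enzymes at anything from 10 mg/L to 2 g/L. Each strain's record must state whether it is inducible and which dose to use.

1. **Use an empty-vector disc as the negative control.** Never zero the densitometer on the test strain's methanol-free disc. A strong secretor can be as dark there as at 1%, so doing this could cancel its whole signal. The probable cause is slight derepression after glycerol, followed by hours of protein capture and a stain that saturates.

2. **Run the test strain, a known strong secretor and the empty vector from 0 to 1% methanol.** Include 0.01, 0.05, 0.1, 0.2 and 0.3%, because weak secretors tend to become visible at roughly 0.05–0.2%.

3. **Put the methanol-free wells in their own plate and incubate it separately.** Wells under one lid share vapor.

4. **Wash all cells from the discs before probing.** Their phosphatases produce color from the same substrate.

5. **Start and stop all discs for one antigen together.** Color can develop within 30 seconds, so small delays matter. Establish a separate time for each antigen.

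6. **Read the controls first.** A strong secretor that is dark in every well is expected. If the empty vector also stains, investigate endogenous phosphatase and nonspecific antibody binding.

7. **Assign a dose from the test strain's own graded response.** About 0.2–0.3% is a reasonable starting point for a weak secretor.

8. **Record uniformly dark strains as "induction not resolved."** Do not label them constitutive or try still lower doses. The densitometer cannot recover differences that the stain has lost. Shorter incubation or repressing glucose agar may give contrast, but each needs a pilot.

9. **Resolve those strains by Western blot.** Compare serial dilutions of supernatants from induced and uninduced cultures of matched density. Dilution brings the signal into a range where unequal amounts look unequal.

Support for full staining without methanol is limited, and neither the mechanism nor the role of vapor is settled. Steps 3 and 9 let you check each strain. Do not carry the expectation over to liquid yields, minimal media or agar containing a repressing carbon source.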